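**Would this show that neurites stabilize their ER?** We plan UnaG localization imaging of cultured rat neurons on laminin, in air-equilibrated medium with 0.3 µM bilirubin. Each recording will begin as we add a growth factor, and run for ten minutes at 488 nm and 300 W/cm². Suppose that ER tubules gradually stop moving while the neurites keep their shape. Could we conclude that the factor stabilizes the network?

**Best answer.** Your treatment and a heavy light dose start together, in the presence of oxygen. Illumination strong enough to oxidize a label continually can also bring a cell to a halt, probably by generating reactive oxygen species, and that injury accumulates just as a biological response would.

Unprotected Cos7 cells freeze under prolonged light at this intensity while still looking intact. I would suspect the same of neurons, so you might credit the factor with the laser's work. Air also shortens UnaG's flashes, leaving fewer detections from which to judge motion.

The remedy for live UnaG imaging is to pair bilirubin with an oxygen scavenger. Blinking continues, off-switching slows about fivefold, and events carry more photons. Cos7 cells survive over three hours after up to 15 minutes at your intensity. The recipe is phenol-red-free DMEM, 75 mM HEPES at pH 8 and 2% glucose, with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin added fresh.

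Neurons depend heavily on respiration and may not tolerate it. First follow movement and viability for several hours in illuminated and unilluminated neurons given this medium without the factor. If both stay active, use it to compare factor with vehicle at identical light doses.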